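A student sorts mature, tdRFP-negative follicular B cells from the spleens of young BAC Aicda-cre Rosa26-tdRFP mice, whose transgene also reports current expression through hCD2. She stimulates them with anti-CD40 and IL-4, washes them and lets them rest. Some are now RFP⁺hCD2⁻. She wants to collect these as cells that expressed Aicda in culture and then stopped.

**When can this phenotype mislead?** In cells taken straight from young mice, much of the label may date from B-cell development and persist in mature naive cells. The extent varies between laboratories, so check transitional cells when working that way.

**Does that affect her culture?** It does not, because she started with mature, RFP-negative cells. Those labeled during development were discarded, and the dish contains no precursors to replace them.

**What should she do?** After the routine check of input purity, she should sort live RFP⁺hCD2⁻ singlets and interpret them as planned.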